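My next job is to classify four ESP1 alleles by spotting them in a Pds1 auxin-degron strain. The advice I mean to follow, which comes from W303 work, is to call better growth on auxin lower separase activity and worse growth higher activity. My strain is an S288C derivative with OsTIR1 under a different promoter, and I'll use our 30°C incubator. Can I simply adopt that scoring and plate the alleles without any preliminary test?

The usual shortcut is to borrow a reading from another securin-deficient strain, and its flaw is that such strains can disagree. Even within W303, esp1-3A partly rescues the degron but harms the deletion, while ESP1-3D harms both. The rescue also disappears without CDC55.

The advice is sound where it comes from. At 25°C, W303 degron cells grow poorly on auxin because they have too much separase activity. I am changing the background, the temperature and perhaps the depth of depletion, so a different response is a risk I need to check. Leftover securin might be enough to import separase without restraining it, but that is only a possible mechanism and cannot predict my plates.

What matters most is seeing what a known increase in separase does to my own cells.

1. I'll transform my degron strain with centromeric wild-type ESP1 and with the matching empty vector.
2. I'll put my four alleles into the same vector and strain, so that each has a fair wild-type comparison.
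3. If I can get a known mild esp1 hypomorph, I'll include it, since extra ESP1 tests only the upward direction.
4. I'll grow the cultures under selection and spot ten-fold dilutions with and without 500 µM indole-3-acetic acid.
5. I'll incubate one set at the reference temperature of 25°C and another at 30°C, judging alleles only against controls on their own plates.

If extra ESP1 rescues, my cells appear short of separase and I'll drop the borrowed scoring. If it makes no difference, the assay is uncalibrated and I'll assign no direction. Any calls will say "probably", since changes in localization or binding can affect growth too.

If extra ESP1 worsens growth only on auxin, I'll adopt the scoring, recording better growers as probably less active and worse growers as probably more active.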